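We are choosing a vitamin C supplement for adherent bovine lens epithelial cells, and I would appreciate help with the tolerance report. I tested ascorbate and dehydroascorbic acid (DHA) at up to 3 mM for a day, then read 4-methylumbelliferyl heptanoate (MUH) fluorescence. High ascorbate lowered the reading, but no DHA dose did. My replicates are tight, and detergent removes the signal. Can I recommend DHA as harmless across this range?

For now, you can say only that MUH detected no change. It reports the esterase activity of the whole well, so it can miss a shortage of cells if activity per cell shifts. In glioblastoma cultures, DHA can reduce cell protein by up to about half while MUH barely moves. The evidence is narrow and the mechanism untested, so find out whether your lens cells behave similarly. Your replicates, detergent control and ascorbate response cannot settle that.

Repeat the experiment, following MUH with the protein stain sulforhodamine B (SRB) in the same wells.

1. Seed separate plates for 24 and 48 hours, at a density that keeps untreated wells within both assays' linear ranges. Include blanks and parallel counting wells.
2. Image the counting wells before dosing and repeatedly afterward, and count the cells.
3. At each endpoint, wash with PBS and add 100 µg/mL MUH in medium without serum or phenol red. Incubate at 37 °C for up to an hour, then read at 355 nm excitation and 460 nm emission.
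4. Immediately wash twice with cold PBS. Fix in 10% trichloroacetic acid for 30 minutes at 4 °C, rinse four times with water, and dry.
5. Apply 0.4% SRB in 1% acetic acid for 10–30 minutes, rinse with 1% acetic acid, and dry again.
6. Dissolve the dye in 10 mM Tris base and subtract absorbance at 620 nm from that at 520 nm.
7. Calculate 100 × (treated − blank) / (untreated − blank) for each assay, and report both at every dose.

If SRB and counts decline under a flat MUH curve, let them determine your recommendation. Add a dead-cell stain to help distinguish killing from slower growth. If MUH matches the counts throughout, you can use it alone for these compounds and doses in these cells.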